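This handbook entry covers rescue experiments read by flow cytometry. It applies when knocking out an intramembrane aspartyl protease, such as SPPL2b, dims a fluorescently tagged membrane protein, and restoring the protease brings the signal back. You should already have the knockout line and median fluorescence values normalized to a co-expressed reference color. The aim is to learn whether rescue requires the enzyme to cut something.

Include a rescue construct that cannot cleave but keeps both catalytic aspartates, and measure binding alongside fluorescence. The aspartates can also help bind and protect an uncut partner, so failed rescue by both aspartate mutants proves only that those residues matter.

1. Screen several PAL-motif substitutions for one with normal abundance and location but no detectable activity. This construct matters most, because it can separate holding the target from cutting it.

2. Prepare lines carrying empty vector, wild type, each aspartate mutant, the PAL mutant, and an active mutant changed near an aspartate. The last reveals whether merely disturbing that region prevents rescue.

3. Check cleavage of a known substrate in every line, because target fluorescence does not report catalysis.

4. Gate on comparable protease expression and compute R = (mutant − vector)/(wild type − vector) from normalized medians. Gating controls dose but cannot restore lost binding. Report uncertainty across independent cultures, since failing to detect a difference does not establish full rescue.

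5. Co-immunoprecipitate the protease with the target and correct for target recovery, since dim lines supply less bait. A related protease from the same compartment controls for nonspecific association.

6. Read the inactive lines together. Any R near one shows that cleavage is not required. Rescue by the PAL mutant, with neither rescue nor binding by the aspartate mutants, favors protective active-site binding. Binding without rescue throughout favors proteolysis. Loss of both throughout is inconclusive, because PAL changes can disrupt binding too.

7. Test whether excess target blocks substrate cleavage by this protease while sparing its relative, as an occupant of the active site should.

8. Measure mRNA and preferably protein decay, because brighter cells may just make more target. Then examine the endogenous proteins, since overexpression effects may not matter physiologically.

Support for this precaution comes from one overexpressed pair, without a structure, so validate the mutants for each new target.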